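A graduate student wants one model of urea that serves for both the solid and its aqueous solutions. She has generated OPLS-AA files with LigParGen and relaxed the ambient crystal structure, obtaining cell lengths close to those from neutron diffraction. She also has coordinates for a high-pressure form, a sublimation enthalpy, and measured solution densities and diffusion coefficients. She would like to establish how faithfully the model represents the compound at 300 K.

The necessary tests follow from how each number is produced.

Electrostatic energies are sums of terms proportional to qᵢqⱼ/r, so enlarging both charges by a fifth strengthens a term by nearly half. Tabulated OPLS-AA assigns charges by atom type, while LigParGen calculates them per molecule, effectively creating another force field. First, therefore, compare the charges on hydrogen-bonding atoms, and carry the tabulated model along as a control.

Minimized cell lengths come from moving downhill to the nearest minimum. They cannot show whether thermal motion will escape it. The decisive test is thus dynamics: simulate about 5 × 5 × 5 periodic cells for at least 10 ns at 300 K and ambient pressure, scaling each axis separately. Expect LigParGen urea to become dense and amorphous.

Packing must then be read from the trajectory. In an ordered solid, equivalent axes sharing a mean are acceptable, while lasting separation indicates distortion. Disordered molecules form a melt if mobile, and an amorphous solid if they neither translate nor rotate. Density cannot decide, since even sound models overpack by around 10 to 20%.

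Cohesive energy comes from mean potential energies as E(crystal)/N − E(isolated molecule), for N molecules. Nothing in that expression requires order, and strong, disordered contacts can give the expected total. Compare its magnitude with the sublimation enthalpy only if the lattice survives.

A finite run can remain trapped, so repeat from the high-pressure form and at higher temperatures. Periodic crystals superheat, so this yields no melting point.

The same charges act in water. Holding the water model fixed, calculate density, radial distribution functions, and diffusion (one-sixth of the mean-square displacement slope) from dilute through supersaturated solutions. High density with slow diffusion suggests overbinding.

She should keep a model that passes in both phases. The evidence for collapse comes from short urea runs with fixed cell angles, and charges are only the likely cause, so her own control matters.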